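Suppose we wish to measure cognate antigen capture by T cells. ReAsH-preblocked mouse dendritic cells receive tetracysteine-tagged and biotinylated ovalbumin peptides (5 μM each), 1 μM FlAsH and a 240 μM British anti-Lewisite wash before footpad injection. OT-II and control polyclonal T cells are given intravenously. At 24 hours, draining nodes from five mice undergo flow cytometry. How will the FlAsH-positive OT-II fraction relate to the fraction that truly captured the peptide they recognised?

Let's follow the peptide, assuming both versions carry an intact OT-II epitope. It loads onto a dendritic cell whose background sites are blocked with ReAsH. The tagged version binds FlAsH tightly enough to withstand the dithiol wash. The cell then spends many hours reaching the node, so at 24 hours our T cells have captured antigen fairly recently and have hardly begun diluting it by division.

Now an OT-II cell pulls off some membrane. Could it recognise the biotinylated peptide and take FlAsH along incidentally? It could, but that cell has still captured cognate antigen. To inflate our fraction, many cells would need to take up dye without cognate peptide. Transfer is concentrated at engaged receptors, making that unlikely, and the polyclonal cells show us how much pickup occurs without recognition.

Finally, the cell reaches the cytometer. If it captured only a few complexes, mostly biotinylated ones, or has degraded its label, it may fall below the gate.

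We should therefore expect FlAsH positivity above the polyclonal background to reflect real cognate capture, while giving a lower bound on the fraction that captured antigen. It won't tell us which version of the peptide triggered a given cell.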